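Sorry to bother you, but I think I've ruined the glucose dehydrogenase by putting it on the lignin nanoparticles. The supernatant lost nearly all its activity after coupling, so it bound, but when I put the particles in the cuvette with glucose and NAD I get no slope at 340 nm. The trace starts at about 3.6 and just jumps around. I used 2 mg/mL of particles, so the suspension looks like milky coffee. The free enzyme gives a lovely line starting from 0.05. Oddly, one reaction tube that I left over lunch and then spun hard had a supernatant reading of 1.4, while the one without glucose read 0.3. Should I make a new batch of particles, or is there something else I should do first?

Don't make a new batch yet, because your enzyme is very probably working. A starting absorbance of 3.6 means almost no light reaches the detector. Lignin absorbs strongly at 340 nm and the particles scatter too, so any slope is lost in the noise. Your lunchtime tube is the better measurement: the extra 1.1 with glucose corresponds to about 0.18 mM NADH in a 1 cm cuvette.

I'd measure the activity by removing the particles before reading:

1. Wash the particles and set up your usual reaction at about 0.2 mg/mL, with gentle shaking. Include controls without glucose and with enzyme-free particles.
2. Take samples at 0, 5, 10, 20 and 30 minutes. Spin each cold and hard for the same short time, and transfer the supernatant straight away. If it stays cloudy, use a centrifugal ultrafilter.
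3. Read at 340 nm and subtract the matching no-glucose control, which accounts for dissolved lignin and leftover fines. Adjust the particle amount or timing to keep readings below about 1.
4. Convert the initial slope using 6.22 absorbance units per mM NADH per cm. Compare the total units on the particles with the units lost from the coupling supernatant to get your retained activity.

Reread one cleared sample after 20 minutes as well. If it keeps rising, enzyme has leached or fine particles remain, so wash or separate more thoroughly. To confirm that the signal is NADH, add pyruvate and lactate dehydrogenase, which should remove the extra absorbance.

If the rate seems low, incubate a known amount of NADH with enzyme-free particles and check its recovery, since lignin may adsorb or oxidise some. Only if that recovery is good and the activity is still poor would I change the coupling. Keep your particles in buffer in the fridge meanwhile.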